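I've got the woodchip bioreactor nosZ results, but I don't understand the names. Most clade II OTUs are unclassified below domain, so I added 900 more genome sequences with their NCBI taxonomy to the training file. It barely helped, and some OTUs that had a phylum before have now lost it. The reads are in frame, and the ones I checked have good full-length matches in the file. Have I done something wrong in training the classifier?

Probably not. My best bet is that the new references exposed a real conflict between gene similarity and host taxonomy, which you can work around by adding gene clades to the training labels. Clade II nosZ has been transferred between lineages, so similar sequences can belong to different phyla. The classifier only reports a name when most bootstrap replicates agree, and adding close relatives from another phylum splits the vote. Some of your earlier names may therefore have been overconfident.

Two fixable problems can look the same, though. Many NCBI genomes, especially metagenome-assembled ones, have vague or incorrect lineages. Merging files can also mix old and new names, such as Bacteroidetes and Bacteroidota, which the classifier treats as rivals, or introduce lineages with different numbers of ranks.

To tell these apart, take about twenty OTUs, including some that lost their phylum, BLAST them against the training file, and list the full lineages of their top ten hits. If you see synonyms, shifted ranks or "uncultured bacterium", relabel the references from a single GTDB release, saving unresolved ones for the tree below. If similarly good hits come from different phyla, the ambiguity is real, although a lone dissenter on a short contig may be a binning error. If the hits agree, trim the references to your amplicon, dereplicate them and retrain, deleting any cached training files first. The consensus of the top BLAST hits is a reasonable substitute if that still fails.

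Where the conflict is real, I would stop adding genomes. Align full-length NosZ proteins with MAFFT and build a tree in IQ-TREE with some clade I sequences as the outgroup. Assign each gene copy to a supported subclade within clade II, marking uncertain ones unassigned. Keep uncultured references that fall within a subclade and pad their missing ranks. Then prefix every rank (`SubcladeX_Bacteria;SubcladeX_Phylum;` and so on) and retrain. Votes can now accumulate for a subclade even when the phylum is uncertain, so report it with the deepest supported taxon.

The gain depends on how distinct your subclades are, so test held-out references and confirm key OTUs on the tree with EPA-ng. Avoid lowering the cutoff just to recover names, since that mostly adds unreliable ones.

Meanwhile, keep the unclassified OTUs in your analysis. Comparisons of diversity and composition across the bioreactor samples are valid without host names.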